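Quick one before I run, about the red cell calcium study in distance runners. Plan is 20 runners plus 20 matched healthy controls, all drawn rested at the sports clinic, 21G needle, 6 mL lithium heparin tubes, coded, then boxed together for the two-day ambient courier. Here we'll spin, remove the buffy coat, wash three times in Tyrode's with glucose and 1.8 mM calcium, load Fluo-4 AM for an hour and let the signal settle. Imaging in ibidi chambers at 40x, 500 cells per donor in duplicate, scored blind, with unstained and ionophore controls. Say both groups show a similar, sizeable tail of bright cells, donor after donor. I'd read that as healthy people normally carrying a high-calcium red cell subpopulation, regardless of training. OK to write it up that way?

A bright tail in both groups could reflect shared biology or shared handling, so I am tracing what happens to these cells before imaging. They spend two days at ambient temperature in lithium heparin, which supplies no nutrients and leaves plasma calcium available. Blood starts with roughly 5 mM glucose and, as a rough estimate, loses several percent of that each hour at room temperature. It could therefore run out well before delivery.

Red cells keep their calcium low with an ATP-driven pump. As ATP falls, calcium can accumulate, activating the Gardos channel and promoting shrinkage and membrane damage. Older or more fragile cells are likely to fail first, giving a bright tail rather than a uniform shift. Labs have reported mixed results, though, on whether red cells gain calcium in heparin at room temperature. Because all the tubes travel together, I would expect that tail to recur donor after donor in both groups, and it could also obscure a real training effect.

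Could the glucose in the Tyrode's reverse this? Some cells should recover during washing and loading, but I cannot assume that badly depleted cells will, particularly in 1.8 mM calcium. The unstained and ionophore controls establish background and dye responsiveness, but neither shows whether a cell had high calcium in the circulation.

Other explanations worry me less. A 21G needle is unlikely to cause much shear damage, resting before the draw limits acute exercise effects, and removing the buffy coat and inspecting the images should exclude most white cells. Haemoglobin quenching complicates absolute calibration, but Fluo-4 remains suitable for spotting bright cells.

I would not write it up as normal physiology on this design. I think the risk that transport creates or enlarges the tail is high, although a small native subpopulation may exist. My one change is to process and image blood from both groups within roughly two hours of collection, by bringing donors to you or working near the clinic. If a similar, sizeable tail persists in fresh cells, your reading becomes defensible.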